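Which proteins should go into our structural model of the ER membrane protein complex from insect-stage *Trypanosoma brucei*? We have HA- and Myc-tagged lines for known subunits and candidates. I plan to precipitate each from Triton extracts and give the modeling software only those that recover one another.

Establish membership on native gels, which separate intact complexes, before modeling anything. Real subunits of this complex often co-precipitate one way only, so your filter would leave holes in the structure. Because labs' results disagree, first compare native migration and both pull-downs for known subunits, using one extract.

Solubilize membranes in 1.5% digitonin and run candidates beside a known subunit on 4–12% gels, discounting bands present in untagged cells. Reduce the detergent before dismissing a candidate with no band. Model every protein that repeatedly migrates with the complex and specifically co-precipitates in either direction.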